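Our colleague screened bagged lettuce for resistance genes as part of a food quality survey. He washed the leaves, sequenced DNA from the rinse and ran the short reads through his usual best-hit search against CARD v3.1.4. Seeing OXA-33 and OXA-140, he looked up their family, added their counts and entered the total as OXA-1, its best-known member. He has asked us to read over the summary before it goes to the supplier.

Change the entry to "an OXA-1 family gene, most likely OXA-4, detected through the partial entries OXA-33 and OXA-140," and assemble the reads before making it firmer. Pooling was sensible, but the name should follow the sequences. In that release, both references are exact fragments of OXA-4, and OXA-1's reputation is no evidence that it is on these leaves.

He can verify this by aligning both against every family member and noting which complete alleles contain them. All that do remain candidates. A second search that preserves ties will give the fraction of ambiguous reads.

He should then predict genes from each rinse's assembly and accept an allele only if the whole gene separates it from the runners-up, with the full-length reference covered. Mapping reads back as nucleotides should show even depth and agreement at distinguishing positions. Any well-supported minority variant deserves its own row.

Finally, he should recalculate abundance as (gene reads / complete gene length) / (16S reads / 16S length), using each read once, and keep the original labels in the summary.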